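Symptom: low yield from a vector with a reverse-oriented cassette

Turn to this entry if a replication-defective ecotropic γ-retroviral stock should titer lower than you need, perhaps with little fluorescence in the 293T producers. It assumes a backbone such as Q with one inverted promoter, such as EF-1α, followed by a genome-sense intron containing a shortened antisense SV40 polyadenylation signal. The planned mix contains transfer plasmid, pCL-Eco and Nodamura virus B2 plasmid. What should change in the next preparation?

Remove the B2 plasmid first. B2 suppresses RNA interference and helps inverted cassettes that have no intron insert, so it is easily overlooked as a source of loss. Yet it lowers the titer of ecotropic Q made in 293T cells when the inverted EF-1α cassette carries the insert. Keep the insert, which alone outperforms B2 alone in both the Q and RMS backbones.

1. Disregard dark producers. The insert silences their reporter, so darkness is no reason to discard a plate.

2. Confirm on the map that the insert lies 10–30 nucleotides after the inverted promoter's transcription start.

3. Repeat the calcium phosphate transfection with just 2 μg of transfer plasmid and 2 μg of pCL-Eco per 9.5 cm² well.

4. Titer on mouse cells, because the ecotropic envelope targets rodent cells. From wells under 25% positive, calculate transducing units per mL as positive fraction × cells seeded ÷ mL of supernatant. Q with EF-1α and the insert gives on the order of a million.

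5. The loss has not been shown to extend to other backbones, promoters, cargo or B2 doses, so start those without B2 and compare directly if yield stays low. Make the vector alone, with 1 μg of B2 plasmid, and with 1 μg of empty CMV plasmid. Run three matched preparations and titer as above.

6. Act on the comparison. If B2 depresses titer more than empty plasmid does, drop B2. If both depress it equally, drop B2 and also limit other added DNA, including CMV plasmids. If all titers match, B2 is unnecessary.

Make the two-plasmid mix your standard, and restore B2 only where it gives a higher titer than the vector alone.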